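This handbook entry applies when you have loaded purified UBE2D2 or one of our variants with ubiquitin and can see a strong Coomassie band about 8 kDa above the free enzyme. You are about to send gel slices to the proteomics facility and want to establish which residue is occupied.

People usually write off cysteine-linked diglycine as too fragile, yet abundant conjugates can retain enough through boiling and in-gel trypsin digestion for identification.

1. Process charged wild-type and C85S enzyme, with no-ATP controls, because evidence for thioester and oxyester survival is limited.
2. Omit thiol reductants, which cleave thioesters, and iodoacetamide, which imitates diglycine.
3. Denature scarce samples in room-temperature SDS, because heat can strip esters.
4. Search +114.0429 Da on cysteine, serine, threonine and lysine, since unsearched sites stay invisible.
5. If sites are missing, consider brief pH 5 digestion to limit hydrolysis, testing it on standards first.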